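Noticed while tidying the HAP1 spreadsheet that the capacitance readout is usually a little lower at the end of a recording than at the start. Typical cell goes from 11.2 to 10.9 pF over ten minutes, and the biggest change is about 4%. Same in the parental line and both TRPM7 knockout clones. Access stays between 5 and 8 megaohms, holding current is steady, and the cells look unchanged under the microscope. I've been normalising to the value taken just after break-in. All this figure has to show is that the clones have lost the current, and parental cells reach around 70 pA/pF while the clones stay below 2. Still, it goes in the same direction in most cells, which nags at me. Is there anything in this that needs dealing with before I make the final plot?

No, go ahead and make the plot. A few percent of drift over ten minutes is ordinary in whole-cell recording, and a consistent direction is unsurprising because every cell undergoes the same dialysis and settling after break-in. Your access and holding current are stable, and all three lines behave alike. Even the largest change would only turn 70 pA/pF into about 73, against less than 2 in the clones.

Keep normalising to the value just after break-in, and say so in the methods. I'd show individual cells as points, with the two clones plotted separately, and give the voltage and time of measurement in the legend.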